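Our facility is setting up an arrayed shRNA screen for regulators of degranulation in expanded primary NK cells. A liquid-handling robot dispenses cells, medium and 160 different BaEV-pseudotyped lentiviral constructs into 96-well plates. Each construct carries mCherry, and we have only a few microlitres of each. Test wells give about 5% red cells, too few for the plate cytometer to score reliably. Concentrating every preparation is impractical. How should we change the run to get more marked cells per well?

Put methylcellulose in the cell master mix so that every well ends up at 3 centipoise (cP) for 24 hours. With BaEV, whose receptors are plentiful on NK cells, expect roughly five- to eightfold more reporter-positive cells without obvious toxicity. Larger vector additions pay back poorly in thin medium, and commercial enhancers neither match nor supplement the effect.

Dilute a 3% stock of roughly 56 kDa polymer to 0.1–0.8% and use a capillary viscometer at 37°C, where cP ≈ 0.69 × sample time / water time. Find your target on a plot of log viscosity against concentration. The stock's share of the final well volume is that target divided by 3%. Program 200 µL in total, including vector, with 100,000 cells and 100 U/mL IL-2. Slow the pipetting and verify dispensed volumes, since both too little and too much polymer reduce the gain. Finish the exposure with a warm wash.

Evidence is still sparse, so first run a donor-matched plate with unthickened wells and viscosities bracketing the target. Read live mCherry counts on day nine and confirm that degranulation is preserved.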